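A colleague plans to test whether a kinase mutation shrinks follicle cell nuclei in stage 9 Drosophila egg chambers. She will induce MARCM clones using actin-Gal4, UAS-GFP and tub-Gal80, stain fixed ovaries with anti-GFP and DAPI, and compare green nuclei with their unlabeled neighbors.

Her comparison could understate the defect. One set of these stocks shows apparently leaky GFP from stage 6, though the cause and its reach across stocks are unsettled. She should trust green at stage 9 only if identically treated controls, lacking FLP but carrying equal Gal80 copies, stay dark there. Otherwise, she should mark clones by nuclear RFP loss. Damage can strip away that marker and other staining, so she should dissect gently with needles, pipette only after fixation and screen out false clones before measuring.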